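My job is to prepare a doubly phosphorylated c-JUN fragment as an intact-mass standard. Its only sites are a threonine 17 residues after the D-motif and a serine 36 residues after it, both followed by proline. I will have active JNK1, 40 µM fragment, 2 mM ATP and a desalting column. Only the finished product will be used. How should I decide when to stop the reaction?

ATP exhaustion would be the usual concern, but I need only 80 µM of my 2 mM.

These targets differ in both chemistry and distance from a tether, and a flexible tether can leave chemistry in charge. For JNK1 sites about 13 to 43 residues downstream, acceptor and flanks largely set the order, with serine favoured and spacing counting for little. My farther site could well lead. Reports from other labs are mixed, so I would check that before ever claiming an order.

But either route gives the same final molecule, and neither site lies upstream, where phosphorylation may never finish. The order cannot change my standard.

I'll use the ordinary endpoint, taking aliquots for intact mass until the species about 160 Da above the starting fragment is essentially all that remains. Then I'll stop the reaction with excess EDTA and desalt.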